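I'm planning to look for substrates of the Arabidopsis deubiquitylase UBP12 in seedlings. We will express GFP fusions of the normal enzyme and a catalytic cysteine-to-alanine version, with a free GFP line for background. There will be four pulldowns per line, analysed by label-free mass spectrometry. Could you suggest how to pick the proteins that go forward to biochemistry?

Most people would begin by selecting proteins that are more abundant with the dead enzyme than with the active one. I wouldn't make that a requirement. Human UCHL3, overexpressed in U2OS cells, binds Ku80 and can deubiquitylate it in vitro, yet its inactive C95A form fails to pull Ku80 down. That evidence covers a single enzyme and substitution, so treat such a loss as something to check for in seedlings.

Test each UBP12 bait against free GFP, starting at twofold enrichment and a 5% false discovery rate, and merge the two lists.

If you can blot for a known partner, first compare small pulldowns at equal bait recovery. If the mutant loses it, rely on wild type against GFP. If the mutant does at least as well, use both baits. If neither exceeds GFP, choose another partner. One retained partner cannot vouch for the others.

Finally, incubate purified, ubiquitylated candidates with recombinant UBP12 or its tag alone and blot for ubiquitin removal, since binding won't establish catalysis. Include the proteins that only wild type recovered.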